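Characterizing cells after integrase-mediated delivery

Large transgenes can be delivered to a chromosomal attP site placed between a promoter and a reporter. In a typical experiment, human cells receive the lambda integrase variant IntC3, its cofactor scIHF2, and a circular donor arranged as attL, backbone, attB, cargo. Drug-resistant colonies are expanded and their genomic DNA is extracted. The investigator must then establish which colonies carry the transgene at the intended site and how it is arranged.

Phage biology suggests that attP will react with attB, or that the donor will first shed its backbone. With IntC3, however, the likeliest recovered product is the complete plasmid joined through attL. Assays built solely on the phage model can miss it.

To predict the locus, break the donor drawing at attL and copy every element into the pad. This gives promoter, attP, backbone, unreacted attB, cargo, attL, reporter. Because the backbone now separates the promoter from anything behind attB, a selectable marker is best given its own promoter.

Amplify from the pad promoter into the backbone, and from the distal cargo into the reporter. Also draw attB entry and insertion of a backbone-free circle, and test their junctions at the same time, since phenotype does not reveal the route. Subclone candidates, sequence both boundaries, confirm internal order by PCR, and count copies using a Southern fragment that includes flanking DNA.

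This preference has been examined in few conditions, so let the parallel assays test it in each new system.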